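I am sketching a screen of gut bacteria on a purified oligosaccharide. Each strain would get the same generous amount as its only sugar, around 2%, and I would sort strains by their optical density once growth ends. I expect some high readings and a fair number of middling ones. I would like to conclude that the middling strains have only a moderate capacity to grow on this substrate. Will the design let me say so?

The usual approach is to give everything plenty of sugar and compare endpoints, but it assumes that extra sugar never lowers final OD. It can. In anaerobic microplates of modified MRS, *B. infantis* ATCC 15697 peaks at 0.4–0.8% 2′-fucosyllactose, and 2% understates its attainable OD by nearly half. I can't assume my strains and sugar behave alike, but that is a big enough risk to check before grading them.

As drafted, my screen supports positive growth calls and statements about performance at 2%. It doesn't support "moderate capacity."

For an early look, I can put each strain on 0.6% and 2% in one plate, with equal medium strength, for 72 hours, then resuspend and measure OD and pH. A clearly lower OD at 2% would show that my original design sells that strain short. An equal or higher OD would give no sign of trouble, though a peak could lie between the two.

For the grades themselves, I need the full range: 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%. Moving everyone to one low dose wouldn't be enough, because optima may differ and scarce sugar limits yield too.

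If I see a drop, I'll be tempted to blame acid. Yet the cause in ATCC 15697 is unknown, and simple acid or product buildup is probably not it, as the main fermentation products are no higher at 2% than at the peak. I'll go by measured pH. If the low-OD wells are more acidic, I'll repeat with more buffer. Otherwise, acidification alone is unlikely. Before calling any gap a biomass difference, I'll check counts or dry mass, since clumping and cell size affect OD.

I'm revising the plan. Every strain headed for a weak or moderate grade gets the series and is graded near its own peak, with the concentration reported.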